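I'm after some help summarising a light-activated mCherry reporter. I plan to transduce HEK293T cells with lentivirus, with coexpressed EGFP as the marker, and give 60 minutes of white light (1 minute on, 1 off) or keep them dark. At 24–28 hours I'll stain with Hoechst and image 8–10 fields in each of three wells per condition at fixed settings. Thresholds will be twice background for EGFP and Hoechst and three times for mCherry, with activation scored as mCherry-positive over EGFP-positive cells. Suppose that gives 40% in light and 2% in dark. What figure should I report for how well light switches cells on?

The score responds to whether a transduced cell has accumulated enough mCherry to exceed three times background. It ignores how far above that line the cell lies, so a fold change in counts need not match a fold change in intensity. That would matter for a claim about how much protein is made, but the question here is how many cells switch on, which counting measures directly. The ratio is the sensitive part: moving the dark value from 2% to 1% or 3% changes it from 20-fold to 40-fold or about 13-fold, while the difference stays at 37–39 percentage points. For thresholding to manufacture the contrast from a trivial response, over a third of the cells would have to sit just below the cutoff in darkness, which is unlikely and would be obvious in the images.

Other sources of red signal include EGFP bleed-through and autofluorescence from damaged cells. Bleed-through would affect both conditions equally, so it is bounded by the 2% dark value. Thirty minutes of ordinary white light is unlikely to make 38% of cells brightly red a day later, and such injury would show as cell loss and condensed Hoechst-stained nuclei. Any EGFP bleaching should also have largely recovered by then. If light did not activate the reporter, both groups would sit near 2%.

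The figure to report is that 40% of EGFP-positive cells were mCherry-positive after light, against 2% in darkness, a rise of 38 percentage points and a 20-fold increase in the positive fraction. State the thresholds, the imaging time and the spread across the three wells, and count mCherry within the EGFP-positive cells. The 20-fold value should be labelled as a ratio of responding cells, since it does not measure expression level.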